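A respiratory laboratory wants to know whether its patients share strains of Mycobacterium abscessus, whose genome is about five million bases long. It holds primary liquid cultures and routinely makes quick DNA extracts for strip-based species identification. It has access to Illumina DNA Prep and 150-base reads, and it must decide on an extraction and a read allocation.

Every read descends from a duplex that a transposase tagged. Alkaline kits such as GenoLyse separate strands, which seems to rule them out. However, what counts is the DNA present after purification, and only some of it must be usable. Purified GenoLyse extracts of tuberculosis cultures can rival CTAB, for reasons still unestablished. For M. abscessus, this justifies a pilot alongside CTAB.

First, the DNA must be separated from the reagent. Lyse inactivated, washed, DNase-treated cells for ten minutes at 95°C, finish the kit procedure and clarify. Precipitate 190 µL with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol for an hour at −20°C. Pellet, wash, dry, dissolve in 20 µL of water and clean with one volume of AMPure XP.

Second, measured mass does not show that enzymes can use it, which is why high-yield Xpert buffer extracts can fail. Screen each reagent with a species-appropriate PCR of around 600 bp, then test actual libraries.

Finally, mean depth cannot exceed reads × length × mapped fraction ÷ genome size. Four million reads at 80% mapping therefore allow at most 96×.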